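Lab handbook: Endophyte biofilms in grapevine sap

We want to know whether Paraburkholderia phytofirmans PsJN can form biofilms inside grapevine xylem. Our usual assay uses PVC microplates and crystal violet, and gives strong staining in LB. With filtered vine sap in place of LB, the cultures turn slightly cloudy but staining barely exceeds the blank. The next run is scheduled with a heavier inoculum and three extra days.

These wells lack the cellulose-rich vessel wall, so weak staining could be a false negative. Test the surface first.

1. Coat glass overnight at 37°C with alkaline carboxymethyl cellulose–dopamine at 20 mg/mL, then rinse. This wall mimic can raise coverage severalfold.
2. Compare coated and bare glass in sap and LB, measuring growth to separate starvation from poor attachment.
3. Image stained coverage against matched cell-free blanks, because the coating may bind dye.

Evidence is thin, and neither PsJN nor coated PVC has been tested, so let your comparison decide.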